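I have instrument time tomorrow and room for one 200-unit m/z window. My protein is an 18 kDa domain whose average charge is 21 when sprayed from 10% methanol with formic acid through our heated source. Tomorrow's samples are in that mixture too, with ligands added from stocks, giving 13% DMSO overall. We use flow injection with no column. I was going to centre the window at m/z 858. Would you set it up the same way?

I would provisionally centre it near m/z 980. At 13%, DMSO can cost a protein two or three charges even when acid has already unfolded it, despite its reputation for supercharging. Your average would become 21 × 0.85–0.9, or about 18 to 19, and m/z = M/z + 1.007 puts those ions near 1001 and 948. Experience elsewhere is mixed, so begin tomorrow with a full scan of protein in the actual 13% DMSO solvent at your final source settings. Place the window over the adjacent peaks giving the most total signal.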